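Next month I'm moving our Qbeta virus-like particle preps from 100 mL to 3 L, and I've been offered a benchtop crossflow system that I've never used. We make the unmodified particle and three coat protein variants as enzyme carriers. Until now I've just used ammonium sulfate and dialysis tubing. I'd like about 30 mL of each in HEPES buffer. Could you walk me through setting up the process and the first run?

I'd use the crossflow to wash and concentrate clarified lysate, starting with the unmodified particle. Assuming expression in E. coli, pellet the 3 L, lyse in about 300 mL, treat with nuclease and 2 mM magnesium, spin at 15,000 g for 30 minutes and filter at 0.45 µm. Good clarification prevents most clogging.

Choose a 300 kDa modified PES hollow fiber of roughly 100 to 200 cm², which should retain the 28 nm particles while passing much of the host protein. Use 100 kDa if they leak through. Check that the minimum working volume is below 20 mL. Rinse out the preservative, check for leaks, record the clean water flux and equilibrate with your buffer, say 20 mM HEPES and 150 mM NaCl at pH 7.4.

Start recirculating with the permeate closed, at the manufacturer's flow for a shear rate of 2,000 to 4,000 per second. Open it gradually and hold transmembrane pressure around 3 to 5 psi, keeping the return submerged to prevent foam. Concentrate to 60 mL, then wash with about 400 mL of buffer, added as fast as permeate leaves. Reduce to 20 mL, collect, and flush with 10 mL to recover what remains. Keep every fraction until you've run a gel. Between preps, clean with 0.1 to 0.5 M NaOH as the module allows and recheck water flux.

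The variants may aggregate or break under conditions the unmodified particle tolerates, so trial a portion of each and compare before and after by size exclusion or DLS. If one turns cloudy, slow the pump, concentrate less or try more salt. At good yields, 30 mL could mean over 10 mg/mL.

Crossflow also retains ribosomes and vesicles, so add size exclusion or a sucrose gradient if purity matters. Ammonium sulfate and dialysis remain workable at this scale for any variant that dislikes the pump.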